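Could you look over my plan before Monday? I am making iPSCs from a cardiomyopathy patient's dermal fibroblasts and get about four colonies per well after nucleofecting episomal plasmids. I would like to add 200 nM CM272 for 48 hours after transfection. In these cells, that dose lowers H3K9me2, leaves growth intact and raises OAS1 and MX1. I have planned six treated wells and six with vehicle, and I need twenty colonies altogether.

Your factors come from episomal DNA, so the rise in OAS1 and MX1 is no reason to change course. That antiviral response is a concern with Sendai, which must keep copying its RNA and can fail completely when CM272 follows transduction. Plasmids have no RNA replication step, and the drug helps episomal reprogramming. Go ahead with your dose and layout. Around day 30, divide colonies by cells seeded in each arm. Your vehicle wells alone should supply about twenty-four colonies, and the treated wells may give a few times that.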